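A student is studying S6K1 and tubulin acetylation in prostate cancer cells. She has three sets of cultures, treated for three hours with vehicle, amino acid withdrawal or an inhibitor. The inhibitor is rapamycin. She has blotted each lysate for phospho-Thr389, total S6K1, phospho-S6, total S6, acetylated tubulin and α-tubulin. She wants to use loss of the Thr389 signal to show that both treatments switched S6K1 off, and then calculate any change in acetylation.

Start with where the signal comes from. mTORC1 phosphorylates S6K1 at Thr389, which helps activate it, and active S6K1 phosphorylates S6. Thr389 therefore tracks activity as long as nothing blocks the enzyme after it has been phosphorylated.

PF-4708671 breaks that link. It blocks S6K1 directly while Thr389 phosphorylation rises, leaving a form of the protein unlike the one in stressed cells. Here, however, the inhibitor is rapamycin, which acts on mTORC1. Like amino acid withdrawal, it lowers Thr389 phosphorylation and activity together. The student's usual reading is right, and the calculation follows from how a band forms.

1. Use exposures in the linear range and subtract the local background. A modified protein's signal is then proportional to the amount of that protein loaded, multiplied by the fraction modified and a detection factor.
2. Divide phospho-Thr389 by total S6K1. The amount of protein cancels, leaving a number proportional to the phosphorylated fraction.
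3. Divide that ratio by the vehicle ratio from the same blot. The detection factors cancel, and a value well below one indicates that S6K1 has been switched off.
4. Repeat for phospho-S6 over total S6, which should also fall under both treatments.
5. Apply the same reasoning to tubulin. Fold change equals (acetylated tubulin / α-tubulin in treated cells) divided by (acetylated tubulin / α-tubulin in vehicle cells). A value above one means increased acetylation.
6. Calculate these values within each independent experiment, and report their average and spread for each treatment.

She can go ahead as planned. The fall in acetylation expected with PF-4708671 does not carry over to rapamycin, so she should take the direction and size of any change from her own ratios.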